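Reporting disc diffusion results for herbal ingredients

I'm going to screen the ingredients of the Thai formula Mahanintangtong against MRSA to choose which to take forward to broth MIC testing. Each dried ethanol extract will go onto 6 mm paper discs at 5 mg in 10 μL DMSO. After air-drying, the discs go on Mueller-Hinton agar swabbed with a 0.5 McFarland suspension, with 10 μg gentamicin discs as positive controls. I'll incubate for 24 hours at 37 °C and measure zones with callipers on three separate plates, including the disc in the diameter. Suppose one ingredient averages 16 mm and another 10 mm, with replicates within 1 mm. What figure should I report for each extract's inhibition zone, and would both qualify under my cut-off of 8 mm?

Zones are conventionally reported as the full diameter, including the disc, so nothing needs subtracting. DMSO evaporates slowly and some will remain after air-drying, but 10 μL normally gives no zone against S. aureus because it is quickly diluted in the agar. It is very unlikely to explain either result, and a DMSO-only disc would document that. With replicates within 1 mm, even the smaller zone stays above your threshold.

Report mean diameters of 16 mm and 10 mm, each with its standard deviation (n = 3), stating that they include the 6 mm disc and were obtained at 5 mg per disc. Both extracts pass your 8 mm cut-off and qualify for broth MIC testing.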